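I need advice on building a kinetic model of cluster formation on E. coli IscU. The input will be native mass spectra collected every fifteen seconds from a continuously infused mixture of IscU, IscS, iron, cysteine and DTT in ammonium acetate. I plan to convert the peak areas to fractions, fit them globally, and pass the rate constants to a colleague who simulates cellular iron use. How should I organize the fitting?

Benchmark the reaction optically before fitting anything. Ammonium acetate inhibits IscS-driven assembly on IscU, so even an excellent fit could hand your colleague constants that describe a buffer-inhibited reaction.

1. Prepare anaerobic reactions in 200 mM ammonium acetate, 200 mM ammonium formate, and 50 mM Tris plus 150 mM NaCl. Use a measured pH of 8.0 and the same protein and reagent concentrations.
2. Collect about 25 minutes of absorbance at 456 nm. The differences show each volatile buffer's net cost, whether through slower formation or faster loss.
3. Retain acetate if it tracks Tris/NaCl, or move the infusion to formate if formate is clearly better than acetate. If both trail equally, take timed samples from Tris/NaCl and exchange them into acetate, allowing for possible loss of loosely bound iron.

Even in a suitable buffer, peak fractions need not equal solution fractions, and cluster decays in formate, so the MS curves will not supply true rates or yields. Use them to propose which species belong in the model, check their trends against absorbance, and base the overall kinetics on the Tris/NaCl optical data.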